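A materials scientist following the crosslinking of silk and tissue matrix by fluorescence would naturally assume that the starting glow can simply be subtracted. Yet the matrix dims once the reagents go in, possibly through oxidation, so crosslinking reads low or even negative. Whenever a bystander shares the detection channel, its changes are recorded as changes in the target.

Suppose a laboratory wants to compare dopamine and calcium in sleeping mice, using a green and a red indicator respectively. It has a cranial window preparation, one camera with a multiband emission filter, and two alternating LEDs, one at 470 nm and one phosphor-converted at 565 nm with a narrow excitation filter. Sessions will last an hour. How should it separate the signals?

Here, too, something with a changing glow is in view of the detector. The green sensor corresponds to the matrix, and calcium to the crosslinking. Green light entering red frames would weaken fractional calcium responses and could make the two signals seem more synchronized than they are.

Unlike the matrix's glow, however, this one can be prevented. It arises because such 565-nm LEDs also give off violet light near 425 nm, which can slip past a narrow filter and excite the green sensor. The laboratory should add a 450-nm longpass filter to that beam, then compare a green-only specimen with the filter in and out. Dimming beyond ordinary transmission loss exposes the leak. Only with clean red frames should it calibrate and subtract the red indicator's contribution to the green ones.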